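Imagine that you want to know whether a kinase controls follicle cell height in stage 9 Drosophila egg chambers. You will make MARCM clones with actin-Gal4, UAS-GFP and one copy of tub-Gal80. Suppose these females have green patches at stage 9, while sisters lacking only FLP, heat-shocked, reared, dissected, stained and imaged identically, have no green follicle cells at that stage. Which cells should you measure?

Now, you may remember that some stocks with this driver and repressor show apparently leaky GFP once egg chambers reach stage 6. Where that happens, normal cells can enter your mutant sample and weaken the phenotype.

But think about those sisters. They have the same Gal80 dose and the same treatment, and at the very stage we care about, they are dark. Green patches appear only when FLP is available to make clones. So take the green cells as mutant, measure their height, and compare them with control clones as you normally would.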